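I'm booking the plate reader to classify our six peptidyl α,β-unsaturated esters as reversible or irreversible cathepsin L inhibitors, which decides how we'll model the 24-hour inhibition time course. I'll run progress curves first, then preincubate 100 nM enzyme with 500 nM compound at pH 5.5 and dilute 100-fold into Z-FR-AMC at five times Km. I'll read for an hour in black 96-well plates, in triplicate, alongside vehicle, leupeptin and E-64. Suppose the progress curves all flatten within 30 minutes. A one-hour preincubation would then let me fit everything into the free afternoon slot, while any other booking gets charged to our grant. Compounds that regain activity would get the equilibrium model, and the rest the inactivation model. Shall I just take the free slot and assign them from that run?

Flattening within 30 minutes suggests that an hour is enough for inhibition to develop, provided the vehicle curve stays linear. The dilution design is also reasonable. Compound starts in fivefold excess and falls to 5 nM against competing substrate, so most reversible inhibitors should release the enzyme. Exceptionally tight or slow ones could still look irreversible, but that is a general limit of the test. Leupeptin and E-64 will show whether recovery and its absence can be distinguished.

The harder question is whether the complex present at one hour is the one present at 24 hours. The peptide portion docks in the cleft and holds a fairly weak Michael acceptor beside the catalytic cysteine. The enzyme stops cleaving substrate as soon as the site is occupied, whether or not a permanent bond has formed. A flat progress curve therefore cannot show that the chemistry has finished, and a reversible complex could continue converting to a permanent adduct with no further change in signal.

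For illustration, an assumed conversion half-life of five hours would leave only about 13% of bound enzyme permanently inactivated after one hour, but about 96% after 24 hours. Such a compound would recover most of its activity in the proposed run and receive the equilibrium model, although inactivation would dominate the period being modeled. Nothing yet shows that these esters behave this way, but their reactive group makes it a real risk, and neither control inhibitor would reveal it.

Testing this requires no extra reader time, because preincubation happens in a tube. Six compounds and three controls, in triplicate at two preincubation times, occupy 54 wells. Cathepsin L can lose activity overnight through autolysis or oxidation, so the longer incubation is interpretable only against equally aged enzyme that remains measurably active. Also, 1 nM enzyme may exhaust this substrate well within the hour, so the vehicle reference must be its initial slope.

The free slot should be taken, with a 24-hour preincubation and its own controls started the day before and read beside the one-hour set. Compounds that recover comparably at both times get the equilibrium model, while those whose recovery is absent or declines with preincubation get the inactivation model, including a reversible first step where needed. Confidence in this plan is high, although whether any of the six will change class is unknown.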